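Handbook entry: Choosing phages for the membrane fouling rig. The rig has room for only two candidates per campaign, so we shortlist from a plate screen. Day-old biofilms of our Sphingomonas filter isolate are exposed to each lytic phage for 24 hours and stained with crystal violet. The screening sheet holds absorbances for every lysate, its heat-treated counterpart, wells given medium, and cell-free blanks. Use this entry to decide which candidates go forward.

1. Confirm that the medium wells received the same added volume as the treated wells. They will anchor the whole ranking, so repeat the screen if they did not.

2. Score removal as 100 × (medium − live) / medium, using blank-corrected means from each independent screen. Avoid scoring a phage against its heated counterpart. Heated stock can promote biofilm, so a candidate could win merely because its control grew thickest.

3. Give each heated stock its own column, calculated as 100 × (heated − medium) / medium. This response is not seen consistently across labs, so measure it for every lysate. Do not subtract it from the live effect, since live stock may not share it.

4. Advance the two candidates with the highest reproducible removal scores. A negative score means added biomass, which a heated reference could have disguised as cleaning.

5. Record the choice as applying to the whole lysate. Crediting the phage particles alone requires a follow-up with purified phage or phage-free lysate.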